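Things labelled inactive often keep enough activity to contaminate a measurement.

A tetracycline-controlled gene switch that shuts properly in E. coli can run nearly flat out in Pseudomonas putida, possibly for want of repressor. A culture given no inducer, intended as the blank, then already contains the gene's product.

The chloride channel CLC-0 has a fast gate and a slow one. Its Y512A mutant is meant to take the slow gate out of action, but slow closures persist. Mixed in with fast ones, they make the fast gate seem less often open. In each case, something supposedly eliminated remains in the data.

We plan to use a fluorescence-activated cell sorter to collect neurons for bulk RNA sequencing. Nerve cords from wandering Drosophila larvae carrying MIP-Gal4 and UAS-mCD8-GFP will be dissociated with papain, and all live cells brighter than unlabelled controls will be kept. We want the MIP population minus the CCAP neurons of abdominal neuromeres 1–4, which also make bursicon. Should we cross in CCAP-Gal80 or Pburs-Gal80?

The sort depends on repressed cells being truly dark.

| System | Presumed off | Remainder | Error |
|---|---|---|---|
| Bacterium | Uninduced switch | Continued expression | The blank reads high |
| Channel | Slow gating | Brief closures | The fast gate is blamed |
| Sorter | Gal4 under Gal80 | Dim GFP | Unwanted cells are collected |

A few stray cells rich in neuropeptide transcripts could make the remaining MIP neurons appear to express genes that they do not.

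Choose Pburs-Gal80. Neither the analogy nor the gene names predict the ranking, but staining shows that CCAP-Gal80 leaves MIP-Gal4 partly active in neuromeres 1–4, whereas Pburs-Gal80 and Burs-Gal80 suppress it. A sorter may detect residue differently, so purity still needs testing. Confirm in intact cords that the CCAP cells of those segments lack GFP, then stain a sorted sample for bursicon, which should be absent. Do not judge purity by CCAP, because the CCAP/MIP cells of neuromeres 8–9 lack bursicon and should still be collected.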